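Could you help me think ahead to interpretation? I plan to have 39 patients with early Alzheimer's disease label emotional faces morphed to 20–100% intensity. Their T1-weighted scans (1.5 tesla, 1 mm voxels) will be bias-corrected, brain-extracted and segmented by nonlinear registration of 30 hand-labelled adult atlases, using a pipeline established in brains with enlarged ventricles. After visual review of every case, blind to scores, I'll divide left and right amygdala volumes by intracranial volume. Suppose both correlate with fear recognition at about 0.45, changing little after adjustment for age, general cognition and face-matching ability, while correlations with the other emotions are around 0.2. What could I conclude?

Your patients differ from the atlas donors in having shrunken amygdalae beside enlarged temporal horns. If labels spill into fluid or hippocampus, the error will grow with atrophy, and dividing by intracranial volume won't cancel it. To create your result, though, that error would have to track fear recognition independently of age and cognition. With a pipeline suited to large ventricles and blinded review, residual error is more likely to weaken the correlation than to manufacture it.

The emotions also differ in measurement properties. Fear is usually difficult, while happiness can approach ceiling, which suppresses correlations. Graded intensities help, but check the spread of scores before comparing emotions. With 39 patients, 0.45 has a 95% interval of roughly 0.16 to 0.67, and 0.2 of roughly −0.12 to 0.49. A direct test of their difference would probably be inconclusive.

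Finally, amygdala loss accompanies hippocampal and entorhinal atrophy. Your adjustments make overall severity or poor face perception unlikely as the whole explanation, but they cannot separate neighbouring structures.

You could conclude that, in early Alzheimer's disease, smaller amygdalae relative to head size are moderately associated with poorer fear recognition on both sides, beyond age, general cognition and face matching. That fits an amygdala contribution to recognising fear. Describe the association as numerically strongest for fear, without claiming that it is exclusive to fear, unique to the amygdala or causal.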